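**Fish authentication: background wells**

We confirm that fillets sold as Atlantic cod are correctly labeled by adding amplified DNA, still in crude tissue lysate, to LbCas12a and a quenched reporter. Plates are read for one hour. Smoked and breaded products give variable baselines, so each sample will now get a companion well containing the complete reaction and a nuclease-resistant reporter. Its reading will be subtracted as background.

Whenever cod is present, the companion well contains activated Cas12a, so its reporter must withstand that enzyme.

1. **Order locked nucleic acid (LNA) throughout.** Fully 2′-O-methyl and fully phosphorothioate reporters still get cut and brighten, so subtracting them removes real cod signal.
2. **Leave no DNA positions.** Partial LNA only slows or relocates the cuts.
3. **Challenge it in buffer.** Evidence is sparse and varies among labs. Use 50 nM Cas12a, 50 nM guide and 200 nM reporter, with and without 20 nM target, for two hours at 37 °C. Separate DNA reporter wells must rise strongly, proving activation.
4. **Calculate the fraction cut.** Divide the target-dependent increase by the gap between the no-target reading and an equimolar, identically labeled, fully digested DNA reporter. Accept only values within noise of zero.
5. **Look for fragments, since fluorescence can miss slow cutting.** Stop timed aliquots containing 500 nM reporter at 65 °C for 10 minutes. Require one persistent, full-length band on 20 percent polyacrylamide with 8 M urea.
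6. **Repeat in lysate.** Tissue brings its own nucleases.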